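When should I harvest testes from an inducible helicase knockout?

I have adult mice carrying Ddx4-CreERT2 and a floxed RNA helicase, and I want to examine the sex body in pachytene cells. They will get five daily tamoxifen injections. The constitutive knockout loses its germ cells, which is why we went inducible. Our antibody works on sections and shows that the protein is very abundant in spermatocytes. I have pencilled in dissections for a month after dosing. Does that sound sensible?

Most people would wait a month too, hoping that spermatogonial divisions will dilute the protein. But spermatocytes can clear even an abundant protein in days without dividing. If they then die and their deficient precursors stall, your month-old samples will mainly offer pachytene cells that escaped deletion. Your constitutive phenotype makes that a real risk.

Run a pilot at 0, 2, 4, 6 and 8 days after the final injection, including tamoxifen-treated controls. Stain sections for SYCP3, H1t and the helicase. In stage-matched tubules, count mid-to-late pachytene cells per cross-section and score the fraction lacking helicase. Multiply the two to get your usable yield. A whole-testis blot won't do, because losing cells also weakens the band.

Harvest on the first day when most of these cells are negative and their numbers are still close to control. Day 2 is a fair guess, though it rests on limited experience with one gene. Go later only if numbers hold while depletion improves, and confirm protein loss in every mouse.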